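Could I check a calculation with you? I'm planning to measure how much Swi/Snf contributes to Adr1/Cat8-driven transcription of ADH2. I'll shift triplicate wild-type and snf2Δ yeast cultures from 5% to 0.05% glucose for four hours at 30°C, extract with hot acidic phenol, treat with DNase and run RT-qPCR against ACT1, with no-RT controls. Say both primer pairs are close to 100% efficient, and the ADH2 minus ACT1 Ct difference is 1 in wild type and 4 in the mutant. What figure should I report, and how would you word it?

I'd report an eightfold reduction, with the mutant at 12.5% of wild type. The ΔΔCt is 4 minus 1, or 3 cycles, and with both primer pairs doubling their product each cycle, relative expression is 2 to the power of minus 3, or 0.125.

Could losing Snf2 move ACT1 enough to mislead you? To explain the whole difference, ACT1 would have to rise eightfold in the mutant, which is implausible for such an abundant transcript. Any modest fall would make your estimate slightly conservative. Both strains get the same glucose shift, and the DNase treatment and no-RT controls cover genomic DNA, so I'm comfortable with the calculation.

I'd write, "After four hours in 0.05% glucose, ADH2 mRNA normalised to ACT1 was eightfold lower in snf2Δ than in wild-type cells (12.5% of wild type, n = 3), indicating that Swi/Snf is required for full ADH2 derepression." Work out the error on the replicate ΔCt values, then convert the limits to fold change.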